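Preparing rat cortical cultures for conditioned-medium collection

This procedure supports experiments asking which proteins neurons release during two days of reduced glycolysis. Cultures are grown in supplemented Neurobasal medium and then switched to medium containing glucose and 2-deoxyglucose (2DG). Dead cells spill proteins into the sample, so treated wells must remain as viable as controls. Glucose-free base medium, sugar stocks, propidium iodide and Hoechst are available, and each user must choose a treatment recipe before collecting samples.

Choose the absolute concentrations as well as the ratio. Diluting glucose and 2DG together can increase death even though the cells receive less inhibitor.

1. Test glucose alone at 10, 5, 2 and 1 mM for 48 hours. This reveals harm from low glucose itself. Passing this test does not establish that a concentration is adequate once 2DG competes with it.

2. Test glucose/2DG at 10/20, 5/10, 2/4 and 1/2 mM. This is the decisive step. Expect the best survival at 10/20, which can match controls, and worsening survival below it. A plausible but unproven reason is that neurons need a minimum glucose flux, and transport slows at low millimolar concentrations even when the ratio is held constant.

3. Pair every mixture with a control containing the same glucose and equimolar mannitol in place of 2DG. This separates the inhibitor's effect from those of glucose supply and osmolarity.

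4. Divide propidium iodide-positive nuclei by Hoechst-positive nuclei, and compare each pair across independent preparations. Primary cultures always contain some dead cells, so the excess over control is what matters.

5. Take a mixture with no excess death and follow it to at least 72 hours, which gives a margin beyond collection. If it fails, try more glucose. Diluting the whole mixture is likely to make matters worse.

6. Confirm that the final recipe lowers NADH/NAD+ after about two hours. Effective inhibition need not kill cells, so it requires its own measurement, particularly if you have added glucose.

7. Repeat the titration after changing density, medium volume, glial content or alternative fuels, because these alter supply and demand. Reducing the volume to concentrate secreted proteins counts as such a change.

The starting values come from limited evidence in mouse hippocampal cultures. Treat them as candidates for rat cortical neurons until these checks are complete.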